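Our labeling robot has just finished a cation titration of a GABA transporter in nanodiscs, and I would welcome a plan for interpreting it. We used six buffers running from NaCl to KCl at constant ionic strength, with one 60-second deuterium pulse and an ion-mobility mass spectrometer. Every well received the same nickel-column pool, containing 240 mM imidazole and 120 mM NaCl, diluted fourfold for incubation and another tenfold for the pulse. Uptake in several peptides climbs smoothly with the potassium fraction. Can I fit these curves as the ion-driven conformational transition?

Deuterium uptake reflects how each protein state responds to everything in its buffer, so an additive held constant can have an effect that varies across a titration. If imidazole increases exchange only in the potassium state, its contribution grows as that state fills. The resulting curve can be smooth, reproducible and misleading. Check this before fitting.

1. Work out what each well received. Fourfold dilution leaves 60 mM imidazole and 30 mM carried-over sodium. The cumulative fortyfold dilution leaves 6 mM and 3 mM during the pulse. Your potassium endpoint therefore also contained sodium.
2. Move the nanodiscs into the two endpoint buffers by dialysis or size exclusion. Use one nanodisc batch so that the lipids match, and check ligand binding afterward.
3. Have the robot run both endpoints with and without imidazole, restoring 60 mM for incubation and 6 mM for the pulse at matched pH. The potassium pair is essential, since an unchanged sodium pair says nothing about the other end of the curve. Include independent replicates and neighboring pulse lengths.
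4. At each pulse length, compute each peptide's potassium-minus-sodium uptake, ΔD. Then compute bias = ΔD(with imidazole) − ΔD(without imidazole).
5. Compare the bias with its standard error, √Σ(s²/n), where each of the four conditions contributes its standard deviation s and replicate number n. Give most credence to effects at adjacent pulse lengths.
6. Treat a rise that is lost on cleanup and restored by add-back as imidazole-dependent. For peptides that still respond without imidazole, repeat the titration with exchanged material and fit those curves. Look for newly visible protection too.

Imidazole can act this selectively on the serotonin transporter in detergent, but that narrow evidence predicts neither the presence nor the size of an effect in your nanodiscs. For now, present the curves with their residual concentrations and without an assigned cause.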